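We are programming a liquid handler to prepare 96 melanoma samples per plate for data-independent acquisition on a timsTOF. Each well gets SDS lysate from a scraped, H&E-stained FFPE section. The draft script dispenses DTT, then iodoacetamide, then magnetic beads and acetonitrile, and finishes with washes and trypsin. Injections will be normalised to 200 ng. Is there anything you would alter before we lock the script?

I would shift the DTT and iodoacetamide dispenses to follow the protein washes. In crude H&E lysate, that chemistry can leave you with as little as a fifth of the normal peptide, apparently because of eosin. The loss happens in the well, so a different acquisition mode cannot prevent it, and normalised injections will mask it until samples fall short of 200 ng.

Keep both reagents out of the lysis buffer. Have the robot add a tenfold mass excess of beads and 2.5 volumes of acetonitrile, mix for 10 minutes, and run two 70% ethanol washes and one with acetonitrile. Next, dispense 80 µL of 50 mM ammonium bicarbonate. Program 45 minutes with 10 mM DTT at 50 °C, cooling, and 45 dark minutes with 20 mM iodoacetamide at 22 °C. Continue to digestion and peptide clean-up.

The size of the effect in melanoma is uncertain. Run both scripts on matched stained and unstained sections from several patients, and read total peptide by fluorescence. Lock the revised script once its stained-to-unstained ratio is near one.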